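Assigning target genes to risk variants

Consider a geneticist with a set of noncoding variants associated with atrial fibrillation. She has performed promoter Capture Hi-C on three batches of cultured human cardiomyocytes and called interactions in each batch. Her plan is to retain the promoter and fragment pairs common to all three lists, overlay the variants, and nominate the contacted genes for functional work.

Match calls between batches by proximity before overlaying any variants. For every call, find the distance to the closest call from the same promoter in each other batch. Plot these distances and select a tolerance, taking 20 kb as the starting value. Retain calls supported within it in all three batches.

The reason is that each library samples only a small share of ligation products. One loop can therefore peak several fragments apart in excellent replicates, and demanding identical fragments would discard many plausible target genes. The loss depends on the software. Even when two batches suffice for a match, exact agreement runs from below a tenth with ChiCMaxima to around half with GOTHiC. This does not rank their quality, since GOTHiC calls can overlap active chromatin less often.

Experience differs among laboratories, so calculate both exact and tolerant agreement for the data at hand, stating the denominator. Finally, treat each gene assignment as provisional. A 20 kb allowance may cover several enhancers and cannot establish that the one carrying the variant makes the contact.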